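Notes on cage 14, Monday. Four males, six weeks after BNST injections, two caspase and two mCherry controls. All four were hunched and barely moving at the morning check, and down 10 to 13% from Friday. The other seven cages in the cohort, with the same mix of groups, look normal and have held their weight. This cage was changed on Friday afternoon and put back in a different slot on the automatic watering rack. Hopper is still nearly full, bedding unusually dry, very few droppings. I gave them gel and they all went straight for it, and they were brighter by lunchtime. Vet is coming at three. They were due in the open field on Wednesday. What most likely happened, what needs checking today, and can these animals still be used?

Most likely they've had no water since Friday, because the cage wasn't docked properly or the valve in the new slot is faulty. Dry bedding, uneaten food and the response to gel all fit. Both groups are affected in just one cage, which argues against the caspase.

Today I need to:

- Give them a bottle now, plus gel, moist chow on the floor and gentle warmth.
- Test that valve for flow, check the docking and line, and take the slot out of use.
- Check every other cage moved on Friday.
- Ask the vet about warmed subcutaneous saline, typically 0.5 to 1 ml each, and compare the losses with our endpoints. If any mouse worsens, I'll call before three.
- Reweigh this evening and daily, report the incident, and find out why weekend checks missed it.

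They can probably still be used. Most of the weight should return within 48 hours. If it doesn't, or the water supply proves fine, the vet should look for illness or kidney injury.

I won't test them on Wednesday, since dehydration affects locomotion and anxiety. I'll wait about a week after their weights recover, ideally moving the whole cohort, and decide now to report the analysis with and without cage 14. From now on, I'll trigger the valve whenever I dock a cage.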